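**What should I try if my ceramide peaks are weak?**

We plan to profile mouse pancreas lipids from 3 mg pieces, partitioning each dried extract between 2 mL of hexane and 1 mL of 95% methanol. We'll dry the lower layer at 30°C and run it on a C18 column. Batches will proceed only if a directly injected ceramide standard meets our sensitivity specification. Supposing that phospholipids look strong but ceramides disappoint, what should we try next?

**Best answer**

Most people would retune the source, but your injected standard already covers instrument sensitivity.

Look instead at where you divide the sample and keep half. Any separation can send some wanted material out with the unwanted, leaving a skewed remainder. Marine biologists meet this when the smallest microbes slip through their collecting filter and end up underrepresented. Your equivalent of the filtrate is the hexane, and ceramide escaping there would make the tissue look poorer in it than it is.

Ceramides happen to be very sensitive to water in this partition, with no evident chain-length trend. Against anhydrous methanol, expect to lose over half their signal at your 5% water, but only about a quarter at 2%. Make the methanol phase with 20 µL of water per mL, which still removes most triglycerides and cholesteryl esters and retains phospholipids and hexosylceramides. Add deuterated ceramide before extraction, and reconstitute with less dilution than crude extract needs.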